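What happens when an experiment has to live with its own leftovers? Take breast cancer cells sitting in one batch of medium for days. They can nearly stop responding to estradiol, probably because substances they secrete are piling up. Replace the medium every day and the response improves.

Now take a glucose electrode built from platinum and nickel. Its signal sinks scan after scan, possibly because oxidised sugar stays attached to the nickel, and it needs a mild negative voltage between uses. One leftover is dissolved and the other stuck, but each seems to change the next measurement.

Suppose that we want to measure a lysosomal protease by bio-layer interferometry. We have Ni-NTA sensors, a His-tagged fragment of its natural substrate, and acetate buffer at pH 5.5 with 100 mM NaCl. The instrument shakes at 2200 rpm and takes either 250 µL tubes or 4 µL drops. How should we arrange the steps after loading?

Notice that we get to choose how far anything leaving the sensor is diluted. Our leftover is uncut substrate, because acid loosens its tag. Let it disperse, and we will mistake its departure for cleavage and overrate the enzyme. Keep it close, and it can probably bind again. So where those other experimenters clear up, we want to hold on.

You couldn't guess the size of this effect. In high-salt acetate-phosphate at pH 5.5, substrate leaches in a tube, but net loss essentially stops in a drop. For our substrate and buffer, that is only an expectation. So wash for 60 seconds in a tube, wash for 30 seconds in a fresh drop, and replace that drop with 4 µL of enzyme. Run it first with buffer alone, looking for a level trace throughout, and change the capture chemistry if it still falls.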